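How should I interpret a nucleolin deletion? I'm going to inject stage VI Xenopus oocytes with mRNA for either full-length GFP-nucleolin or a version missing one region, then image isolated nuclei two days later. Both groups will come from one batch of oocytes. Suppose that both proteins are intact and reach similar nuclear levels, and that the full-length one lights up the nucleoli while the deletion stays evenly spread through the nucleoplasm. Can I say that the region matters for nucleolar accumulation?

Yes. An oocyte result can mislead when the full-length fusion itself fails to collect in nucleoli, as happens with the true residents dyskerin and Nop10. A mutant then has no signal to lose. Your full-length nucleolin accumulates in the same batch of oocytes, so you have the positive reference that mapping requires. The deletion is intact and present in the nucleus at a similar level, which makes this a fair comparison. Report that the deleted region is needed for normal nucleolar accumulation of your fusion in oocytes.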